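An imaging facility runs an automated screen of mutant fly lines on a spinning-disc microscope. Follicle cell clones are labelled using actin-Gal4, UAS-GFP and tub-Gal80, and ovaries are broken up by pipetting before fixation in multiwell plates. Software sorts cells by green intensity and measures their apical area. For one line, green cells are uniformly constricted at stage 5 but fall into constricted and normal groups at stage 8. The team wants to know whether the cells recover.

**1. Do the two groups demonstrate recovery?**

No. The software equates green with mutant, but starting at stage 6, actin-Gal4 can produce GFP despite Gal80, probably by overpowering it. The normal group could be non-mutant. Have the pipeline assign stage first and, by default, accept only chambers younger than stage 6.

**2. Would a higher intensity threshold rescue the older images?**

Only if it demonstrably separates leaky cells from independently confirmed mutants. Filtering by patch size also fails, because late clones are small too. Since the leak is poorly documented, run matched ovaries without FLP through the same pipeline and count green cells at each stage.

**3. How should recovery be tested?**

Identify stage 8 clones by absence of ubiquitin-driven nuclear RFP, and change the preparation, because pipetting live tissue can erase markers from cells that look intact. Separate ovarioles with needles, fix them, and only then transfer them with 1000 µl tips. Check for twin spots, and include identically prepared wells of ovaries unable to form clones. Recovery becomes plausible if verified mutants still include normal cells.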